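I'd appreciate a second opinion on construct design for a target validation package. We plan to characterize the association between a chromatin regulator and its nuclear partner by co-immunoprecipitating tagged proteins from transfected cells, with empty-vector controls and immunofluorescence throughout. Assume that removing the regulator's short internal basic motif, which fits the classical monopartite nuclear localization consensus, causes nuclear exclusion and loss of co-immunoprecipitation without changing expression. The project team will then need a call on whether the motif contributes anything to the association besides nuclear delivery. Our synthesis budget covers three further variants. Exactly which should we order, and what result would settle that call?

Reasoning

The usual move is to add an SV40 nuclear localization signal to the deletion mutant and, if co-immunoprecipitation returns, conclude that the motif only provides delivery. But could binding return even though the motif does more? It could, because SV40 is itself a short basic cluster of the same class. If your motif contacts an acidic surface on the partner, or recruits importin alpha as part of the complex, SV40 might replace that function along with import. Neither immunofluorescence nor empty vector would reveal this.

I can't say that this happens with your pair, but short charged motifs often tolerate substitution and relocation, so the risk is real enough to make SV40 rescue inconclusive. An alanine substitution would again remove charge and import together, and a c-Myc signal would use the same receptor. You need a chemically different route into the nucleus. The M9 sequence of hnRNP A1 suits this because it is glycine rich and uses transportin. It can also shuttle or disturb a fusion, so it needs a matched control with the motif intact.

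I would therefore order the deletion plus SV40, the deletion plus M9, and the intact regulator plus M9, with all additions at the same terminus, away from the native site. Compare them with your existing constructs, interpreting binding only at comparable nuclear abundance.

If the M9 deletion binds as well as the intact M9 fusion, you can confidently call the motif dispensable beyond delivery in this assay. If it reaches the nucleus but binds poorly while the intact fusion binds, the motif contributes something more. SV40 rescue in that case would point to basic charge or importin recruitment, whereas failure of both rescues would suggest a requirement for the native sequence or local structure. The M9 pair settles the call.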